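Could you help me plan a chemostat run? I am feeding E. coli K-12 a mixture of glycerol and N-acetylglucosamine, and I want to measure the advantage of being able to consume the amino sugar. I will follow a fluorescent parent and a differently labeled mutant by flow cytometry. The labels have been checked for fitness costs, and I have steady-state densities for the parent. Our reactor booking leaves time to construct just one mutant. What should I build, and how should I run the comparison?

Most people would begin with nagE, the dedicated phosphotransferase transporter. However, the mannose system also imports N-acetylglucosamine, so that mutant can keep feeding. However precisely the cytometer counts, you would underestimate the pathway's value.

Make an in-frame deletion of nagA, whose deacetylase is needed after either entry route. Before inoculating the reactor, follow washed cells for 72 hours on the amino sugar alone, with parent and carbon-free controls. Verify glucose growth and complementation too.

Expect some sensitivity, because this mutant accumulates sugar phosphate. Measure it separately by growing each strain on glycerol with and without the amino sugar and dividing the supplemented curve's area by the unsupplemented one's. A mutant value reliably below one calls for titration toward a dose that still helps the parent. Batch exposure differs from chemostat exposure, so check the mutant alone under your feed as well.

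Run both glycerol-only and mixed feeds. Divide the final mutant-to-parent ratio by the initial ratio, looking for about one on glycerol. If sensitivity persists, describe the mixed-feed result as inhibition plus forgone nutrition.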